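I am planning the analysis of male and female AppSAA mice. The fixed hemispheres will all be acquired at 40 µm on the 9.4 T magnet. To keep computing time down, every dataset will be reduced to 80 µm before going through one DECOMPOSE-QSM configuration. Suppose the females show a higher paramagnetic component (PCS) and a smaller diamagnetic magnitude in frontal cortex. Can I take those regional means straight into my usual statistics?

That pattern gives me a moment's pause, because downsampling produces it too. When fixed amyloid mouse cortex is reprocessed with larger voxels, mean PCS climbs and diamagnetic magnitude drops although the tissue is the same. If I were setting females at 80 µm against males at 40 µm, I would have to match them and reprocess before saying anything about sex.

But every hemisphere in my plan starts at 40 µm, ends at 80 µm and passes through the same configuration. Neither sex is coarser than the other, so there is no mismatch to remove. Building a series of extra resolutions would answer a question I am not asking.

I will state the voxel size beside the values, and call the outcome PCS, since it is not a specific measure of iron. Otherwise the ordinary analysis stands. I will outline frontal cortex consistently, leave out prominent vessels and artifacts, take one mean per mouse for each component, and run the comparison between sexes as planned.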